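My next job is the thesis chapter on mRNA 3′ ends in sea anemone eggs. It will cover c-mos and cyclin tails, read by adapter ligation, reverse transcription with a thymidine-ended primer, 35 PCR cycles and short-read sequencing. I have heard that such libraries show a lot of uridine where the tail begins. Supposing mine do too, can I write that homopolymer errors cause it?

No, I can only list them as a candidate, next to incomplete UTR trimming. What I can state outright is that amplicons of these mRNAs show U about as often as A at the first tail position. Ribodepleted RNA-seq shows roughly tenfold less, Sanger clones also show less, and direct RNA sequencing shows no enrichment at either end. The amplicon workflow most likely inflates the figure, though I cannot point to a step, and the U might yet belong to short-tailed or stage-specific molecules that other methods tend to miss.

Reanalyzing my reads would carry their biases along, and clones would share the ligation and RT-PCR. I need egg libraries made without adapter-anchored, gene-specific PCR. A few dozen ribodepleted reads spanning each transcript's UTR–tail junction will separate nearly half from a few percent. I will compare the presence, frequency and position of non-A bases, taking no method as the true value.

Unless that comparison confirms the uridine, the chapter will call it an unresolved amplicon observation and assign it no cause.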